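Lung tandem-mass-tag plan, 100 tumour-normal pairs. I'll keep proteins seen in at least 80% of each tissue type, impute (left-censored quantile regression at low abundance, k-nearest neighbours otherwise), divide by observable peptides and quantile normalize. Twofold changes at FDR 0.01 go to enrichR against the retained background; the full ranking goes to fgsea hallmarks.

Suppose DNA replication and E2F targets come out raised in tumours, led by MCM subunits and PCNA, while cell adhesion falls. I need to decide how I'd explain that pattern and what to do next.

I start with a tumour cell during surgery. Its blood supply is clamped, it sits warm and short of oxygen, and then it waits in pathology before freezing. Its ATP falls and phosphorylation changes within minutes. Could that create this pattern? MCM subunits and PCNA are abundant proteins that turn over across many hours or longer, and an energy-starved cell won't double them during an ordinary collection delay. The matched normal tissue goes through much the same wait, so I expect these totals to reflect the tissue in the patient.

Next, the cell is homogenised with its neighbours. Normal lung is rich in capillary endothelium, thin alveolar epithelium, basement membrane and blood, while tumour replaces much of that with crowded malignant cells and altered stroma. This could explain much of the fall in adhesion proteins without any cell loosening its attachments. Extra nuclei could also lift replication proteins somewhat, but quiescent lung cells carry little MCM or PCNA, so I'd expect these to rise well beyond histones.

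I also wonder whether imputation could manufacture the increase by assigning low values to normals. With at least 80% observed in each tissue type and readily detected proteins leading the result, too few values are filled in to make that likely.

I'd explain the pattern as a larger share of cycling, replication-licensed cells in tumours, consistent with increased E2F activity, alongside loss of normal alveolar architecture. The replication and E2F sets share members, so they amount to one proliferation finding, and reduced adhesion doesn't by itself show invasion. Next I'd check whether the leading adhesion proteins are endothelial, matrix or epithelial, then stain paired sections for MCM2, Ki-67 and those proteins with an epithelial marker. After that, I'd relate a per-patient proliferation score to histology, stage and outcome.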